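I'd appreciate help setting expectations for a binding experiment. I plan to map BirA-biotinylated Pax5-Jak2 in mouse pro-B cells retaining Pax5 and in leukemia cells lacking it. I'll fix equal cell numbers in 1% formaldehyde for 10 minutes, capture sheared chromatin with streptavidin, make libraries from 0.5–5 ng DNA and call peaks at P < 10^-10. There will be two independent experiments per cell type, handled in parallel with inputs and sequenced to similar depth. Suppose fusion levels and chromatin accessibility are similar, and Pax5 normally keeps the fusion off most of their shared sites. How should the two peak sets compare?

You would expect many more peaks in the leukemia cells. The fusion carries Pax5's DNA-binding domain, so removing the competing protein frees sites that it otherwise rarely occupies.

Could preparation produce or hide that difference? Libraries from 0.5 ng can be less complex than those from 5 ng, and a strict threshold turns modest losses of signal into missing peaks. To overturn your result, though, recovery would have to be much worse in one cell type in both experiments. You have equal cell numbers, identical fixation and capture, parallel handling, inputs and similar depth, so there is little reason to expect that. Ordinary variation will shuffle borderline peaks, whereas exclusion from most shared sites is a large effect.

The expectation holds. The leukemia set should be substantially larger, plausibly severalfold, and resemble the normal Pax5 binding pattern. The pro-B peaks should be largely a subset of it, often with weaker signal, while the leukemia-only peaks should mostly mark sites that Pax5 itself occupies in pro-B cells.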